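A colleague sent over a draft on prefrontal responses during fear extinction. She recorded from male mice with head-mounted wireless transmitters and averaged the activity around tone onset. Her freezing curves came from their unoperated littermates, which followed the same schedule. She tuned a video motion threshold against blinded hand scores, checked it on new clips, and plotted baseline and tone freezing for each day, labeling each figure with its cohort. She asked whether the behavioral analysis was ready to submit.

The analysis is sound. With wireless recordings, my first question is which animals supplied the freezing scores. A mouse weighed down by a transmitter may keep still with its head tipped and the hardware braced on the chamber. Such pauses could be fear or rest, and counting them can make extinction look weaker than it is. Agreement with a human scorer would offer no reassurance, because the person has the same difficulty.

Her scores come from littermates with nothing on their heads, so that source of confusion cannot affect the curves. Calibration against blinded scoring is appropriate, the check on new clips guards against overfitting, and the baseline values let readers see how much immobility is specific to the tone. These videos need neither a hardware pilot nor rescoring.

Her neural analysis also suits the design, since it is aligned to tones and makes no claim about individual freezing bouts in the recorded animals. I told her to state the threshold and minimum bout length in the methods and submit the curves as they are.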